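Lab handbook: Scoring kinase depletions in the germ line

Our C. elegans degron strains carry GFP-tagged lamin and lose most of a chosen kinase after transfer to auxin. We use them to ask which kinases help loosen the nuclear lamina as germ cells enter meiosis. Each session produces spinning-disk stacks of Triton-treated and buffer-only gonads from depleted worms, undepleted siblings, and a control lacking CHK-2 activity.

1. Score the buffer-only gonads as a main result. Leftover kinase may phosphorylate lamin enough for Triton to remove it, yet too little to move it normally into the nuclear interior.
2. Take one equatorial slice per nucleus, because projections mix rim and interior. Confirm that the interior is brighter than background.
3. From mean intensities, calculate Q = (rim − background)/(interior − background) for mitotic and crescent-shaped transition-zone nuclei. Q falls as lamin moves inward.
4. Calculate D = mean transition-zone Q/mean mitotic Q, so that each gonad supplies its own baseline. Undepleted worms should fall below 1.
5. Compare D directly between groups, with gonads as replicates, since neighboring nuclei are not independent. There is no established cutoff, and the evidence covers few mutants, so pilot your controls to set the sample size.
6. In Triton-treated gonads, express meiotic rim signal as a percentage of mitotic rim signal to grade the defect. A D shifted toward 1 indicates strong impairment if lamin resists extraction, and a partial defect if it washes out normally.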